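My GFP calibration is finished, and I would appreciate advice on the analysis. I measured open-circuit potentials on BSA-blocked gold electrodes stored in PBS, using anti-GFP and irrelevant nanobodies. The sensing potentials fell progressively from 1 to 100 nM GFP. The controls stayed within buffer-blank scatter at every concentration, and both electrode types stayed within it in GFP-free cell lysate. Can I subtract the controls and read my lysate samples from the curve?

Subtracting the control is the usual first move, and here it is right. It misleads when contact with protein shifts a BSA-blocked control despite quiet buffer blanks, which is when overnight conditioning in dilute lysozyme is worth trying. Your controls have already stayed steady through the full GFP range and GFP-free lysate, so keep your preparation. Subtract each control's baseline shift from its sensor's, fit the calibration, and interpolate samples within its range. Set the detection threshold three standard deviations below the mean of the protein-exposed controls.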